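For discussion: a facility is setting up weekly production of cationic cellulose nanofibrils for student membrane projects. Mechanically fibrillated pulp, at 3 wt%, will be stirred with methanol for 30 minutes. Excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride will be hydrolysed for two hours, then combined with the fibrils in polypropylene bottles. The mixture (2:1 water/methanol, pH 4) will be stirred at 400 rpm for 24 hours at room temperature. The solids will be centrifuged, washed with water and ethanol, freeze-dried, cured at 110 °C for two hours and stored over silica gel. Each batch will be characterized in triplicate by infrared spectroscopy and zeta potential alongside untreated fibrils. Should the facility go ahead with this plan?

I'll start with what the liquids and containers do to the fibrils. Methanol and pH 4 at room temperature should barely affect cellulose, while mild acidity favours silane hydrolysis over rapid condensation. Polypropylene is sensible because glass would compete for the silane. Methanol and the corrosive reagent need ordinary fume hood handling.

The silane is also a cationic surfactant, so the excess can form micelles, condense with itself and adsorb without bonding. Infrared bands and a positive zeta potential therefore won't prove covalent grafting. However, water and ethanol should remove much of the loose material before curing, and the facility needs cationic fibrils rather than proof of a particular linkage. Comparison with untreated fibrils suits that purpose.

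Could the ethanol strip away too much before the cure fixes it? That depends on whether anything other than loose material exists by then. The mixture is held at pH 4 precisely because silanols condense slowly there, and it is never heated or dried before washing. Little silane is likely to have bonded to cellulose or grown into an insoluble layer. The pulp's sparse negative sites can hold only a small amount, so washes that clear the excess could clear nearly all the intended coating as well. The facility would risk curing almost bare fibrils, with the zeta measurement merely confirming the loss afterwards.

More reagent or a hotter oven would not address this, because fixation has to begin before the washes. Condensation is much faster in mild base, which should give larger siloxane species that stay with the fibrils. I would expect some polysiloxane lumps as the price, but a deposited cationic coating serves this purpose.

I would not go ahead at pH 4. I would hydrolyse and react at about pH 8, keeping the 24 hours at room temperature, and approve routine production after a first ethanol-washed batch proves positively charged and shows the alkyl bands absent from untreated fibrils.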